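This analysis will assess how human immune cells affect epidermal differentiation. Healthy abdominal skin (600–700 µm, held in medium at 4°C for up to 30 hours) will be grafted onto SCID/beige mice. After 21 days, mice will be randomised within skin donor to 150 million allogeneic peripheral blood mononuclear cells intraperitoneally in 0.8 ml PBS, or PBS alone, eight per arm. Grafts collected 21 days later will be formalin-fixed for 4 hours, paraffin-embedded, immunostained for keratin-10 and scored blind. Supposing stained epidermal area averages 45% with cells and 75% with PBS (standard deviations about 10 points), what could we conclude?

Keratin-10 marks suprabasal keratinocytes that have begun normal differentiation, so healthy epidermis stains through most of its thickness above the basal layer. The group given cells would show a fall of 30 percentage points, or 40% of the control value. With eight mice per arm and standard deviations of 10 points, the standard error of the difference is about 5 points, giving a rough 95% confidence interval of 19–41 points. The formal analysis will use the mouse as the unit and skin donor as a blocking factor.

Wound healing can also lower keratin-10, which raises the question of whether grafting could account for the loss. To do so, it would have to affect one arm much more than the other. Both arms undergo the same storage and surgery, however, and are randomised within donor only after 21 days of healing. Chance differences in graft recovery are already reflected in the confidence interval. By collection, the grafts have had six weeks to heal, and 75% staining in controls is consistent with a largely normal suprabasal compartment. Surgery therefore does not explain the gap.

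Identical fixation and blind scoring support a fair comparison, and the direction makes biological sense. Allogeneic immune cells can inflame grafted human skin, shifting keratinocytes from their normal differentiation programme towards an activated, regenerative state in which keratin-10 is reduced.

We would conclude that transferring allogeneic human mononuclear cells substantially reduces the keratin-10-positive share of graft epidermis, from about 75% to 45% at 21 days after injection, indicating that the cells disturb normal epidermal differentiation in this model.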